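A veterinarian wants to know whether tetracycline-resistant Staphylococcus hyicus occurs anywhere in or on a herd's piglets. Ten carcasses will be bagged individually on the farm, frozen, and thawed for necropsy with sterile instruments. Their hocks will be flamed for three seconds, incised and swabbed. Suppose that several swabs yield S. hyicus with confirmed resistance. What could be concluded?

These swabs cross a briefly heated surface, so they may collect organisms from outside the joint. Some skin bacteria survive flaming, probably within hair and folds, and S. hyicus is a common skin resident. This misleads an investigator whose conclusion depends on where in the animal an isolate lived, as it does when diagnosing arthritis.

The present question has no such dependence. An isolate from the skin belongs to the herd's piglets just as much as one from the joint, and the separate bags and sterile instruments guard against outside sources.

The positive result would therefore answer the question. Flame and swab as planned, identify the colonies, test their susceptibility, and report that the herd carries resistant S. hyicus.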